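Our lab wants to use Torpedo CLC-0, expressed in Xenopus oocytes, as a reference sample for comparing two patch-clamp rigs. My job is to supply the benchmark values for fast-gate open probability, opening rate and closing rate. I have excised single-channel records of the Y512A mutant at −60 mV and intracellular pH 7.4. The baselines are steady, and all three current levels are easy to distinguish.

Before averaging anything, I need to know which gate produced the time at zero current. Y512A is called inactivation-suppressed, yet under these conditions I should expect frequent slow-gate closures. Those under 200 ms merge with the tail of the roughly 10 ms fast closures, so editing by eye will miss them. They would lower my benchmark open probability and opening rate while leaving the closing rate looking fine.

I will view a copy filtered at 5 Hz to expose slow closures, then idealize a separate 100 Hz copy into three levels. On semilog axes, I will plot how many zero-current dwells outlast each duration and fit the initial straight portion for its time constant, τ₀.

The decisive step is discarding every zero-current event longer than 5τ₀, probably about 50 ms, including its whole duration and both bordering transitions. That costs under 1% of true fast closures.

With Tᵢ as the remaining time with i pores open and Nᵢⱼ as the count of transitions from i to j, open probability is Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). The per-pore opening rate is α = (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate is β = (N₂₁ + N₁₀)/(2T₂ + T₁). Dwells near either rig's dead time will require a missed-event correction.

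Occupancies should then match (1−Po)², 2Po(1−Po) and Po², with τ₀ near 1/(2α). If N₁₂/T₁ clearly exceeds α, contamination remains. I will repeat the calculation with cutoffs from 4τ₀ to 10τ₀ and report the spread and the fraction of time removed. No cutoff catches slow closures as brief as fast ones, so failed checks mean fitting explicit inactivated states.

Any change in voltage, chloride, pH or temperature calls for reassessing the cutoff. C212S would probably make a much cleaner standard, but that rests on limited evidence, so I would inspect its 5 Hz traces first.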